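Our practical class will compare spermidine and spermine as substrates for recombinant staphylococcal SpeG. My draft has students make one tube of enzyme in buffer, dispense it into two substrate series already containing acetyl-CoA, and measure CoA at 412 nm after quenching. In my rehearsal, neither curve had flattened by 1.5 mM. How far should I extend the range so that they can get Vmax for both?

Best answer: Keep the range and change the mixing order. SpeG has an allosteric polyamine site, and enzyme that enters the reaction without polyamine can show far slower turnover and millimolar half-saturation. Together, these can cost about three orders of magnitude in efficiency.

Give students two enzyme tubes, one per polyamine. Store each at 100 µg/mL with 4 mM of its polyamine, and make working stocks containing 0.4 mM. Try 40 nM monomer for spermine and 100 nM for spermidine. Students dilute these twentyfold into double-strength polyamine solutions, pre-incubate 50 µL, and then add 50 µL of 2 mM acetyl-CoA. Carryover contributes 10 µM to each final concentration.

Before class, find the pre-incubation time beyond which rates stay constant, and adjust enzyme or reaction time so that only about a tenth of the substrate is used.

Both curves should now half-saturate below roughly 0.1 mM. Spermine should be hyperbolic, although spermidine can remain sigmoidal. The mechanism is unproven and other conditions may affect the gain, so have one bench follow your original order with identical reagents.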